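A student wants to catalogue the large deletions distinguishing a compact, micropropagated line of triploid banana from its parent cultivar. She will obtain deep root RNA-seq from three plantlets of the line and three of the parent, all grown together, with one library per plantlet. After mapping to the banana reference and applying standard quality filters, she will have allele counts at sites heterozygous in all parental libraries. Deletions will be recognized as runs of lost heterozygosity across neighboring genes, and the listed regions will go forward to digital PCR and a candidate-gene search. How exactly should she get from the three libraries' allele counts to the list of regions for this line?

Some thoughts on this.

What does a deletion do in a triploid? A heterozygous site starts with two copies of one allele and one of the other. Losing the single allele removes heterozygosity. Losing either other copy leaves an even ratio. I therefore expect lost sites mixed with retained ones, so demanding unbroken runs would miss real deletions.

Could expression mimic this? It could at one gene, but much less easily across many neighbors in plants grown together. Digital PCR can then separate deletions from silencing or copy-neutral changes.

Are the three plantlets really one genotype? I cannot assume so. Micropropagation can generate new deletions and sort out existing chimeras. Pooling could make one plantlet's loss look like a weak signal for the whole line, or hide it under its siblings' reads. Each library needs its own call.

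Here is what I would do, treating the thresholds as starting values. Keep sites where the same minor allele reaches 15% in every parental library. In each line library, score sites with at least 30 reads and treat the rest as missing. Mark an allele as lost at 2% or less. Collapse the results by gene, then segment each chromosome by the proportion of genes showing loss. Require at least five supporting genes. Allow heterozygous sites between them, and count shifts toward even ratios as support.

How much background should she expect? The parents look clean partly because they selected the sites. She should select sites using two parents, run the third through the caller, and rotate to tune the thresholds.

Should a region then have to appear in all three plantlets? That would bring back the assumption I just rejected, that they share one genotype. A deletion carried by 80% of the line would appear in all three only about half the time. Requiring agreement could erase even the predominant deletion, and one sighting in three says little about prevalence. Agreement among neighboring genes already supplies the evidence.

So she should list every convincing run found in any one plantlet against the parent, label it as shared or specific to that plantlet, and carry them all forward.

What will digital PCR tell her? She should start with DNA from the roots that gave the call. Two copies against the parent's three confirms a deletion. An intermediate value suggests mixed cell lineages. Three copies points to silencing or a copy-neutral change.

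For confirmed regions, she should then genotype a few dozen plantlets, sampling leaves as well as roots, before deciding which deletions characterize the line.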